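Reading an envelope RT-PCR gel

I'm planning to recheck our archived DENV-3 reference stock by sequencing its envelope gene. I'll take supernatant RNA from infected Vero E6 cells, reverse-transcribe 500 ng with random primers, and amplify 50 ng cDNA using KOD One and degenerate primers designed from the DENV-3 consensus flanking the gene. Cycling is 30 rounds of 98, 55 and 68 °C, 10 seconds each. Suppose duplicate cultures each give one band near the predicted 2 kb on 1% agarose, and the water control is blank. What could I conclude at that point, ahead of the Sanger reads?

Your ten-second extension looks short, but KOD One needs only about five seconds per kilobase at this length, so 2 kb is within reach. Template should be ample too. Even if only 0.01% of your 50 ng were viral cDNA, that would be roughly a million genome equivalents. Random priming leaves only some strands spanning the whole target, but thirty cycles need only thousands of copies to give a visible band.

Degenerate primers could also amplify Vero material or another flavivirus, which the water control wouldn't reveal. However, a host product would need two opposing priming sites that happen to lie about 2 kb apart, and mispriming usually gives shorter or multiple bands. Another dengue serotype could give a similar size, but that requires a mislabelled or contaminated stock, and nothing here suggests one.

You can reasonably conclude that both cultures contain viral RNA yielding the expected envelope amplicon, very probably DENV-3, with no sign of reagent contamination. Go ahead and sequence it, including internal primers, since reads of roughly 800 bases from each end won't meet. Confirmation of serotype, strain identity and any sequence changes must wait for those reads.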